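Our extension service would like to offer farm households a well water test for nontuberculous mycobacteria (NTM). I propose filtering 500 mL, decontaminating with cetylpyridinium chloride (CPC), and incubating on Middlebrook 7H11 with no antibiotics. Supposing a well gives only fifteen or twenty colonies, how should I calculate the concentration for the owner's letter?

Most people would divide colonies by volume and call that NTM. However, well water yields colonies without confirmed NTM even at low counts. In one chloraminated city system using CPC and antibiotic-free agar, low-count buildings do give mostly NTM, while MALDI-TOF mass spectrometry confirms below 10% of unflushed isolates from top-count taps. Borrow neither proportion for your wells.

With so few colonies, acid-fast stain them all beside a known NTM. If almost all retain the stain and a few identify as NTM, use your total. If not, identify them all by MALDI-TOF, sequencing rpoB from acid-fast isolates without a match. Multiply the concentration by that well's NTM isolates divided by isolates analyzed. Give owners both figures, list unidentified or lost isolates, and explain that a low result doesn't show their water has few NTM.

**Do we actually know why so many colonies go unconfirmed?**

Not for certain. At those city taps, other microbes probably survive CPC, but most unconfirmed colonies match nothing in the database and could be overlooked mycobacteria. Staining and sequencing address both possibilities, so include both in your service.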